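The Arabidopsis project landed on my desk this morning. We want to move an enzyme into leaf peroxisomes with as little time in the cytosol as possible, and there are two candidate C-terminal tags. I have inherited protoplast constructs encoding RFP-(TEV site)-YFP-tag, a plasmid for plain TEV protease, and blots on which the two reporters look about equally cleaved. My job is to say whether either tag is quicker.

What would make those bands a measure of speed? Cutting would have to stop at the membrane. But peroxisomes take in folded complexes, so TEV may arrive attached to my reporter and cut it inside. Matching lanes could conceal a large difference.

I need the location of RFP, because only a cut made before import leaves it stranded outside.

I will fix the reporter dose, span a hundredfold protease range plus zero, and use the confocal. YFP should always form spots, as should RFP at zero protease. At a common dose with red measurable in both places, I will mask on YFP and take B, the background-subtracted mean RFP in spots over that in cytosol. The share imported before cutting is f = Bv/(Bv + 1 − v), and the larger share wins. I need my own peroxisomal volume fraction, v, leaving vacuole and chloroplasts out of the total.

These will be estimates. Protease entry is an inference from yeast, so I will also fractionate cells carrying our tagged enzyme and compare the cytosolic leftovers.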